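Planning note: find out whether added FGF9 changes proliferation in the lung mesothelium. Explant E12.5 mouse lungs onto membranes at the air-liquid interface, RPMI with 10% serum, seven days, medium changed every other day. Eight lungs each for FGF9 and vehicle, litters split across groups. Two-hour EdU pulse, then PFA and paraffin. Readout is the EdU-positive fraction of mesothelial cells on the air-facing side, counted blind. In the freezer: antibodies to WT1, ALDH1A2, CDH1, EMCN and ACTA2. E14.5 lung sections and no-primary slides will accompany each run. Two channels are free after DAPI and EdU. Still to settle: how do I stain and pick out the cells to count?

At E12.5 the mesothelium is a thin outer layer that WT1 and ALDH1A2 should mark well, so staining for both and counting double positives is tempting. But your cells will spend seven days in serum, facing air, before you see them. They may stay put and keep their markers, stay put and lose them, move inward as mesenchyme, or be shed. FGF9 could shift those proportions. If marker retention goes with proliferation, counting only positive cells could create or hide an effect, and the E14.5 sections would not warn you, because they only show that the antibodies work on uncultured tissue.

Position is a safer starting point, although other cells can reach the surface too. Airway epithelium can spread from the cut trachea or break through from expanding buds, and its proliferation would then be credited to mesothelium. CDH1 is the useful antibody for that. EMCN would mark vessels, which mostly lie beneath the surface, while ACTA2 could appear in cultured mesothelium itself and so makes a poor exclusion marker. ALDH1A2 shares WT1's vulnerability to changes in cell state.

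The later steps worry me less. A two-hour pulse leaves little time for labelled cells to migrate, and the label survives paraffin processing. Stretches where the surface has torn away can simply be skipped.

I would use the two channels for WT1 and CDH1. Count every nucleus in the intact outermost layer on the air-facing side, excluding cells with strong, epithelial-type junctional CDH1, and record WT1 for each without requiring it. Calculate one EdU fraction per lung.

Before committing all sixteen lungs, take a couple of spare explants per condition to day seven and stain them this way. If both conditions retain a continuous, largely WT1-positive covering, go ahead. If it is patchy, replaced or mostly negative, these antibodies cannot separate altered mesothelium from exposed mesenchyme, so shorten the culture, to about 48 hours in the first instance, and count while the layer is still identifiable.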